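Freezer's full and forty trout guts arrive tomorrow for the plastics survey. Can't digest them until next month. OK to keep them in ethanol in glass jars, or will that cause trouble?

Yes, that's fine. A month in ethanol does little to the common plastics, though it can leach some dyes, so be cautious about recording colours.

Put each gut in its own rinsed jar with at least three volumes of filtered 95% ethanol, aiming for 70% or more once tissue water dilutes it. Weigh the guts first, slit large stomachs inside the jar so they don't rot, and put foil under the lids. Store them cool and dark, alongside three or four ethanol-only blanks.

Ethanol toughens tissue, so allow extra digestion time. A soak in filtered water followed by 10% KOH at 40 °C is a good starting point. Filter the ethanol and all rinses as part of each sample, because gut contents will have leaked out.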